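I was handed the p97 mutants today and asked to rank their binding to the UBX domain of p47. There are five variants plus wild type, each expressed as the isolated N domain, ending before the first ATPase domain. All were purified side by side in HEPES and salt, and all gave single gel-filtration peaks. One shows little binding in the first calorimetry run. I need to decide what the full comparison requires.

My first thought is whether the purification could have shaped that weak result. With AAA-ATPases, mutants can respond differently to being purified without nucleotide, and adding ATP just before the measurement may not remove the difference. If these proteins contained the ATPase domains, I would consider preparing each with and without ADP.

But these constructs are only the N domain. They have no nucleotide-binding pocket and do not form the ATPase ring, so ADP has no site to occupy during purification. The ordinary side-by-side comparison is appropriate, and I will use the stocks I have.

I will dialyse the variants and the UBX domain against the same buffer, measure their concentrations and titrate them at one temperature. I need a titration into buffer for the heat of dilution, and repeats with independent preparations. I will also check the weak binder's folding, since a substitution could disrupt the domain as a whole.

Then I will fit the dissociation constants and rank them against wild type. If the weak binder is folded and the result repeats, I will report that the substitution weakens UBX binding by the isolated N domain.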